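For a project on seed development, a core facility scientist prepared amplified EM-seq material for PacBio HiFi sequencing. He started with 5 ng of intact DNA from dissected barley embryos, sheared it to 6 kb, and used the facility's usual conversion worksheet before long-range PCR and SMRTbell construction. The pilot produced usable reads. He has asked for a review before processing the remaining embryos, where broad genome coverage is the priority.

One worksheet entry deserves changing: denaturation in 20% formamide at 85 °C. Usable reads show that some templates survived, but say little about how many were lost. Heat probably severs a share of these long strands before PCR, and HiFi accuracy cannot compensate for molecules that never reach the instrument.

For higher yield, the entry should read: "Elute protected DNA from the beads in 6.6 µL. Add 13.4 µL formamide (about 67% final). Incubate at 80 °C for 10 minutes and place on ice immediately. Make up to 100 µL with the deamination mix, without purifying first."

The added solvent more than offsets the lower temperature, and APOBEC still functions after dilution. Subsequent purification, uracil-tolerant amplification, size selection and SMRTbell construction can stay as they are.

The reasoning applies regardless of sequencer, though evidence for greater complexity is slim. He can confirm it by splitting an extract between both worksheets and comparing unique coverage with cycles and depth held constant. Because plants methylate non-CpG cytosines, he should measure conversion using an unmethylated spike-in.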